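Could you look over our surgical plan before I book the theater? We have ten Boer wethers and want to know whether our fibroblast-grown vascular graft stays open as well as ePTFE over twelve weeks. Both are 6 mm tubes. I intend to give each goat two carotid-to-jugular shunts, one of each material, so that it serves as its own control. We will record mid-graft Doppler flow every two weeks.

Give each wether one shunt and preserve the opposite jugular. Either material can narrow its outflow vein, so two shunts can compromise head drainage within about a month, causing fatal brain edema. Randomize material and side, with five goats per material, and treat this as feasibility work unless you add animals.

Scan both jugulars weekly. If both narrow, call your veterinarian promptly, however good graft flow looks. Head swelling or neurological signs are emergencies. Evidence is limited and varies between labs, so check it against your earliest animals' scans.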